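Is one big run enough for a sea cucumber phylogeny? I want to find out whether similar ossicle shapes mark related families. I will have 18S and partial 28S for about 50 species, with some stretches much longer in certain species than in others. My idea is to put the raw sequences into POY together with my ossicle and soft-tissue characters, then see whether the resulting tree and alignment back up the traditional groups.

Your length-variable rRNA will be aligned in the same search that contains the characters you want to evaluate. POY chooses the alignment along with the tree, so that alignment is not independent confirmation of your anatomical groups.

For chelicerate SSU and LSU D3 under parsimony in POY 4.0, exchanging one morphological matrix for another can change the alignment and eliminate a deep clade with strong support from structurally aligned sequences. That makes it worth checking in sea cucumbers.

Use secondary structure templates to identify confidently homologous positions, and read these in as prealigned, with gaps as a fifth state. Let POY optimize just the ambiguous stretches, as separate fragments. With costs equal and morphology at weight one, compare this against your raw-sequence run. Then redo both with a different matrix, perhaps one without ossicles. In chelicerates, the overall constrained approach varies less between matrices at equal costs, without being shown to be more accurate.

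Get trees from sequences alone and anatomy alone too. Rest your conclusions about ossicles only on family groupings that survive the change of matrix.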